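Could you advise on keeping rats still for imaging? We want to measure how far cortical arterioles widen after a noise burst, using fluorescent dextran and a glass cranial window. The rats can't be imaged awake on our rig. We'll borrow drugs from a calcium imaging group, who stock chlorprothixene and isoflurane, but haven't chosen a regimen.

The thick rat skull would be most people's worry, but your window removes it from the light path.

I'd think harder about borrowing drugs chosen for a different readout. A sedative reaches vessels as well as neurons, so it can leave one looking healthy while disabling the other. Here your neighbours' good calcium recordings can't vouch for your arterioles, and you could underestimate dilation badly.

In mouse auditory cortex, chlorprothixene can nearly abolish evoked dilation while wide-field calcium responses look normal. Results differ between labs, and for rats this is only a suspicion. Still, I'd pilot isoflurane alone, with no chlorprothixene premedication. In mice, about 1% delays dilation but preserves or enlarges it, whereas blunting is reported above roughly 1.5%. Establish the lowest dose that keeps your rats adequately anaesthetised, let resting diameter settle, and allow for a late peak. Adopt the regimen only if dilation clearly exceeds the fluctuations in silent trials.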